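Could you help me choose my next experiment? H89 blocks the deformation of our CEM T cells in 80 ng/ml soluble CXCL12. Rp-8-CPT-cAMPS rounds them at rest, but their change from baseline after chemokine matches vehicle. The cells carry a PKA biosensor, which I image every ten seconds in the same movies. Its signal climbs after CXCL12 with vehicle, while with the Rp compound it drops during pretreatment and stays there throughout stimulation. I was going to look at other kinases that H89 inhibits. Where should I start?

Go ahead, and start with ROCK.

A negative Rp result misleads when stimulation supplies enough cAMP to outcompete the drug and reactivate PKA. That is possible even with a Gi-coupled receptor, as CXCL12 promptly increases cAMP in CEM cells, in part through calcium. In that situation, you would cut the chemokine three- to fourfold before considering other kinases. Your biosensor, however, shows PKA staying suppressed at the working dose in the very cells that deform, and the vehicle trace shows that it can detect activation. The antagonist is holding, so you don't need that titration.

H89 inhibits ROCK, which controls actomyosin contractility and is therefore a plausible candidate. Keep CXCL12 at 80 ng/ml and test Y-27632 alongside vehicle and H89, measuring each group's shape change against its own resting value. Check whether both drugs reduce myosin light chain phosphorylation. Confirm any hit with an unrelated inhibitor or a knockdown, and work through H89's other known targets if ROCK is negative.

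Show the biosensor traces beside the shape data, and report that deformation persists despite PKA suppression under these conditions.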